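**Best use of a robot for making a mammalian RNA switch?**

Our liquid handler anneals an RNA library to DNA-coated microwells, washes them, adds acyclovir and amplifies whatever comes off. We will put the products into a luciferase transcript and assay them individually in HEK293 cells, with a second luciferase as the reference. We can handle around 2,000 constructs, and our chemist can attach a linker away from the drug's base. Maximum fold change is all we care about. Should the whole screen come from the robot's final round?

Run a separate selection on an acyclovir column alongside the robot, and give its late pools a large share of your screen. Coated wells impose the same condition as beads in Capture-SELEX: the RNA has to hybridise first. Aptamers that tuck the docking region into their own structure go out with the wash, and your strongest regulator might go with them.

Split the naive library. Allow the column half about ten cycles of blank-resin preclearing, binding, a twelve-volume wash and elution with roughly 500 µM drug. Sample about 100 constructs each from two robot rounds and from column cycles six, eight and ten. Calculate fold change from the reference-normalised signals.

As soon as the robot's hits become repetitive, switch the remaining plates to late column material. Expect mostly duds, because resin selects only for binding. Judge those pools by their best reproducible construct.

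Support for this is limited and comes from yeast, so confirm outliers in fresh transfections and see whether they stick to your coated wells. Those that barely stick are the ones the robot would tend to lose.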